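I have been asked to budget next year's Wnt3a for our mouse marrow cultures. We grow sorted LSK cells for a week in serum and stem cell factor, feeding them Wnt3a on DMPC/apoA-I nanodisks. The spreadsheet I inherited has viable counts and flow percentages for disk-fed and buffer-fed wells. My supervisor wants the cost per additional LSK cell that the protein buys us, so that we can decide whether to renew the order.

My denominator has to be the cells we would lose by omitting only Wnt3a. Subtracting the buffer wells won't give me that, because they lack the disks too.

Could I call the estimate conservative, since HDL restrains progenitors? No, that idea comes mostly from mutant or fat-fed mice and LDL-stimulated cultures. In conditions like ours, bare disks can increase both total and LSK numbers. A flat β-catenin blot wouldn't reassure me, since they can do so without detectable stabilization. I could be crediting an expensive protein with cells its packaging supplies.

So I need buffer, empty disks and loaded disks side by side across independent sorts. I'll match the disks for lipid composition, lipid and apoA-I dose, and keep detergent and feeds equal throughout. I'll multiply viable counts by LSK fractions, then compare empty/buffer and loaded/empty within each sort.

The budget figure is Wnt3a cost per well divided by (loaded LSK number minus empty LSK number), provided that difference is reliably positive. The carrier effect rests on little evidence, so I won't borrow a correction factor.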